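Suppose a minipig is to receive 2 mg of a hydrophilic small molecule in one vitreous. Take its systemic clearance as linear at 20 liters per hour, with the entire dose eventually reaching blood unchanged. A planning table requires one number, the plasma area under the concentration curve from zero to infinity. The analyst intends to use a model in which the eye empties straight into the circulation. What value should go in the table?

Start from mass balance. At plasma concentration C, the body eliminates drug at the rate CL·C. If R is the rate of entry into blood and X is the systemic amount, then:

dX/dt = R − CL·C

Integrate from zero to infinity. X begins and ends at zero, so the integral of R equals CL·AUC. Because the whole dose D arrives, that integral is D, giving:

AUC = D/CL

Direct transfer can mislead when the question concerns the curve's shape. Intravitreal THR-687, for example, peaks in rabbit and minipig plasma at around 12–24 hours, against a predicted two. Labs and drugs differ in this respect, so anyone scheduling peak samples should check the timing in a pilot and add a transit compartment if it is delayed.

This table asks only for total area, and the timing of R vanished during integration. A delay of any origin would leave the answer unchanged. Use the direct model, divide 2 mg by 20 liters per hour, and enter 0.1 mg·h/L, or 100 ng·h/mL.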